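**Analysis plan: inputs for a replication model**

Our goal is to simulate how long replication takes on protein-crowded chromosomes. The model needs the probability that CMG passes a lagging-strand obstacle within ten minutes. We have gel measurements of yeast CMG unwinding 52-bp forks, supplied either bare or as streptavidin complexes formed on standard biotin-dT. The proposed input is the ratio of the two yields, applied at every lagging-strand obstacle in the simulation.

The existing ratio will not enter the model. Pre-bound protein can roughly halve yield, apparently at loading, and the simulation would wrongly charge that penalty at every obstacle. We will remeasure by loading CMG with ATPγS, adding saturating traptavidin, and then adding ATP with biotin. The input will be that yield divided by the obstacle-free yield, with the original order run alongside to check the loading explanation. Because streptavidin's spontaneous departure from duplex biotin-dT would inflate passage, its replacement must first withstand free biotin on duplex forks without CMG.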